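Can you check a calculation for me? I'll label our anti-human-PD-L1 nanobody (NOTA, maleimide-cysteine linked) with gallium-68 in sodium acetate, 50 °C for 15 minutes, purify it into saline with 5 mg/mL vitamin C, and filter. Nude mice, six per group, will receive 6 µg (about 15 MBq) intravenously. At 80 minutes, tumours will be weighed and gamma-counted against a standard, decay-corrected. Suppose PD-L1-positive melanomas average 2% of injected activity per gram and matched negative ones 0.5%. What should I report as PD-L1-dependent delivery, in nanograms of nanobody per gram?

Gamma counting measures gallium-68, so converting activity to nanobody mass relies on the label staying with the protein until it reaches the tumour. Substantial breakdown in the vial or blood would undermine that, but it is unlikely here. NOTA holds gallium very tightly, including against transferrin, purification removes unbound metal, and vitamin C limits radiolysis. Maleimide linkages can exchange with plasma thiols, but generally over many hours to days, whereas a nanobody has largely left the blood within your 80 minutes. The fraction of injected activity is therefore a good measure of the fraction of nanobody delivered.

With 6,000 ng injected, positive tumours received 0.02 × 6,000 = 120 ng/g, and negative tumours received 0.005 × 6,000 = 30 ng/g. Subtracting the negative value accounts for nonspecific uptake and residual blood, and your counts need no further decay adjustment.

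Report PD-L1-dependent delivery as **about 90 ng of nanobody per gram of tumour** at 80 minutes, calculated from a specific uptake of 1.5% of injected activity per gram.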